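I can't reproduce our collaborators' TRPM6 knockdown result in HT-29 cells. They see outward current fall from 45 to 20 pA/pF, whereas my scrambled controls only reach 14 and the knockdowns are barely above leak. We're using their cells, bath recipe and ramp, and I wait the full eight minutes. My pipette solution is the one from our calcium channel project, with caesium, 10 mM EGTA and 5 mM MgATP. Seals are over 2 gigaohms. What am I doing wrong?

The likeliest culprit is your 5 mM MgATP, which suppresses TRPM6/7 current both directly and by supplying free magnesium. Native TRPM6 gives only partial protection, so this could plausibly cut your controls to a third. Losing TRPM6 can make the remaining current more sensitive still, so your knockdown may be working but disappearing into the leak.

- Get your collaborators' exact internal recipe. Meanwhile, omit MgATP and any MgCl2, keep the EGTA, add 5 mM EDTA and adjust to pH 7.2.
- Alternate old and new internals on scrambled cells, about five each, since sensitivity may differ in HT-29. If controls approach 45 pA/pF, repeat the knockdown comparison.
- If they stay small, check access resistance, since good seals don't guarantee good dialysis. Aim below 10 megaohms.
- If access is fine, try an aliquot of their internal, and match their measurement voltage, leak subtraction and time after transfection.

Finish recordings with 10 µM NS8593 to separate residual channel current from leak.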